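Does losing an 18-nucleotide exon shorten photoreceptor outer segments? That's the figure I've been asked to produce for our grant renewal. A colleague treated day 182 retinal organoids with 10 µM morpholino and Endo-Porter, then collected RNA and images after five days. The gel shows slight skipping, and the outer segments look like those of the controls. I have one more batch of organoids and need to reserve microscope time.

Those images can't answer the question, because most transcripts still contained the exon. In mature retinal tissue, slight skipping at five days may be the start of a month-long rise, and structural changes can take that long to emerge.

Going to 50 µM is tempting, but it is likely to injure the cells, and injured photoreceptors could have short outer segments for unrelated reasons. I'll stay at 10 µM, dose on days 0, 7, 14 and 21, and reserve the microscope for day 28, with a later backup slot. Sibling organoids will receive control oligo on identical dates.

That schedule could remove the exon from a little over half the transcripts, where dosing once might manage a third. It isn't established across exons or lines, so I'll run gels at two and four weeks, calculate 100 × skipped / (skipped + full-length), and monitor lactate dehydrogenase release. Weak skipping in healthy tissue means continuing to the backup date.

Before the grant credits any shortening to the exon, I'll also need protein measurements and an all-isoform knockdown, since skipping can lower protein abundance.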